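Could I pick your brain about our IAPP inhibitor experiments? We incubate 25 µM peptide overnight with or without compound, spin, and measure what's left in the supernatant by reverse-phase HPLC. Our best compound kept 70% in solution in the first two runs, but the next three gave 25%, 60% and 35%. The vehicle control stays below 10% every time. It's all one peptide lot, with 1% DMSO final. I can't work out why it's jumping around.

My best bet is that the compound is near its solubility limit, so the dissolved dose varies. In order, I'd consider:

1. The compound is precipitating or its stock is deteriorating. Make fresh stock in dry DMSO, freeze single-use aliquots, and mix it rapidly into buffer before adding peptide.
2. The peptide contains varying amounts of seed. Your vehicle would hide this because it aggregates almost fully regardless. Dissolve the peptide in HFIP, aliquot, lyophilise, and reconstitute immediately before use.
3. The compound only delays aggregation, so "overnight" lands on the steep part of the curve. Fix the time, temperature and agitation.
4. You're picking up loose pellet. Spin consistently, say at 20,000g for 30 minutes, and sample only the top half.

First, incubate old and fresh compound in buffer without peptide, and compare HPLC peak areas before and after spinning. Loss on spinning means precipitation, while extra peaks suggest degradation.

Then run two independent peptide preparations in triplicate, sampling at 0, 4, 16 and 24 hours. Differences between preparations suggest seeds, a steep late drop implicates timing, and scatter that disappears after a second spin means carryover.

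If it stays noisy, compare aggregation half-times across several doses.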